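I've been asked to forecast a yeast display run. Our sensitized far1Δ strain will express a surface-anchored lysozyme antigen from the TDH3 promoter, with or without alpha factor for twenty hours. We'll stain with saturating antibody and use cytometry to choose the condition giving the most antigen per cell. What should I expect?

The treatment acts broadly on the cells making the signal, which gives me pause. Whenever a product stands in for an earlier event, changes along the way can impersonate that event. Pheromone's general boost mimics induction, down to its dependence on dose and Ste12, so a transcriptional claim would need scatter normalization and constitutive comparisons.

Here, though, the protein stands in for nothing. Antigen per cell is what we want, and the extra antigen is real. I expect the treated cells to win, perhaps by about threefold, depending on our strain. I'll subtract background as usual, compare fluorescence per cell without further correction, and choose the brighter condition.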